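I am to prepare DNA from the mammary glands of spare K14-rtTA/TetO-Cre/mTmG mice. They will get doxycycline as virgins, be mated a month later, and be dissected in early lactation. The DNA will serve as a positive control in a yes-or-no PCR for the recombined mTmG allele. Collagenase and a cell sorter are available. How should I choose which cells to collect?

My first thought is that these animals spend weeks with an inducible system supposedly idle. Idle systems can fire occasionally, and an irreversible readout keeps every event. Indeed, this driver can label luminal cells in pregnancy without doxycycline, probably by leaking, so some of my green cells may have no basal ancestor.

That would mislead me if I were inferring when or where recombination happened. All I need, though, is the recombined allele, and Cre makes the same excision whether or not doxycycline prompted it. Any such cells supply perfectly good template.

I will digest the glands, sort live GFP-positive cells without separating the lineages, and extract their DNA as usual.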